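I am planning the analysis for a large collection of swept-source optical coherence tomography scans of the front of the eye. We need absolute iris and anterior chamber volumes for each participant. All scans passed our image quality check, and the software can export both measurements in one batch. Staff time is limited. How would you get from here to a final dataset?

Spend your staff time on the iris boundaries. Automatic tracing commonly drops the pigment-shadowed root and the pupil edge, however good the image. A straight export can understate the iris by roughly 3-3.5 µL, up to a tenth of its volume, while overstating the chamber by only around 1%.

Those sizes are not established across devices or populations, so begin with a subset covering narrow and wide angles. Save its automatic readings. On each slice, first take the root out to the ciliary body junction. Next, include the full pupil margin and posterior pigment epithelium, put the angle recess at its apex, and adjust the anterior lens line. Have someone else verify the edits before recalculating. Revisit any eye whose iris gets smaller or whose chamber moves more than a few percent.

Correct the remaining scans if you can. If you cannot, apply the subset's mean corrected-minus-automatic difference to them and flag those values as estimated. Finally, check that your conclusions survive iris corrections between about 0 and 8 µL.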